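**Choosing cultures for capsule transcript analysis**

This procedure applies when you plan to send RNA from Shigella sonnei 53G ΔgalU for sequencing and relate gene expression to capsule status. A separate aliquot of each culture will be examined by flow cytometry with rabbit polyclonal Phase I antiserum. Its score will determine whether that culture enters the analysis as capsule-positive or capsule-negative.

1. Collect the cytometry aliquot at OD600 0.5 and, without washing, dilute it to 2 × 10^7 CFU/mL in 0.5% formalin in PBS. Unfixed, this mutant stains so weakly and unevenly that capsule producers could land in your negative group.
2. Agitate overnight at room temperature, because cells fixed this way bind the serum strongly and specifically.
3. Wash and stain the next day. Adding fixative only afterward leaves the signal poor.
4. Assign groups from the prefixed aliquots alone, so that a staining failure does not become a sequencing comparison.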